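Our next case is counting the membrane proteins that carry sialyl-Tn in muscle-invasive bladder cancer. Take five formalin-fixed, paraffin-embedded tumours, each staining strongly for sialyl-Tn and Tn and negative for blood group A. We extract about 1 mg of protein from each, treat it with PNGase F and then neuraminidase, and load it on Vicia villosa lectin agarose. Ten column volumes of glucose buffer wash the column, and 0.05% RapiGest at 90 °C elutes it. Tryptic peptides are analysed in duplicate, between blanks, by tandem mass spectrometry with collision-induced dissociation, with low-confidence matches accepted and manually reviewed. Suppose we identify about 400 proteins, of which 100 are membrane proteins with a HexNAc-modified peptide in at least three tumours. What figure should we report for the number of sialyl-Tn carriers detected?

The count depends on what a protein needs in order to reach your final list. Vicia villosa lectin binds terminal GalNAc, the Tn antigen. Neuraminidase converts sialyl-Tn into Tn so that it can bind, but any protein that carried Tn to begin with binds as well. Both then give the same HexNAc addition of about 203 Da, because the distinguishing sialic acid was removed before capture.

For that to be harmless, native Tn would have to be scarce relative to sialyl-Tn. Your tumours stain strongly for both, so it could account for a substantial share of the list, and many proteins may carry both forms. Blood group A negativity removes one competing source of terminal GalNAc, and PNGase F removes N-glycans, but neither touches Tn. Requiring three tumours does not help either, since Tn carriers will recur too.

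I would also consider the low-confidence matches. Collision-induced dissociation often strips off the sugar and localises it poorly, and HexNAc mass alone does not distinguish GalNAc from GlcNAc. Lectin enrichment, manual review and recurrence should limit these errors, although some candidates may drop out. Even perfect spectra, however, would leave the original sialylation unknown.

You therefore cannot report a number of sialyl-Tn carriers from this experiment. Report about 400 proteins identified, including 100 candidate membrane glycoproteins carrying Tn and/or sialyl-Tn. To obtain a specific count, split each extract and compare capture with and without neuraminidase quantitatively, or, more cleanly, deplete native Tn on the lectin first, confirm the depletion, then desialylate the flow-through and capture again. Confirm priority candidates through intact glycopeptides retaining NeuAc–HexNAc, or by immunoprecipitation and an anti-sialyl-Tn blot whose signal disappears with neuraminidase.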